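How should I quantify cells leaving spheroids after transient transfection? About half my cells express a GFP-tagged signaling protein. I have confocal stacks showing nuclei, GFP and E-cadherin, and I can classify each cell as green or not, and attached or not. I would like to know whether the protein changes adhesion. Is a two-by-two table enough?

That table tells you which cells leave, but it cannot tell you what transfection did. Expressing cells may loosen their neighbors. When the neighbors respond most, a protein that promotes escape appears to prevent it.

Make GFP-only spheroids of similar size and transfection efficiency, and compute D = detached cells/counted cells. For every independent transfection, report these differences in order:

1. D(all, test) − D(all, control) gives the overall effect.
2. D(negative, test) − D(negative, control) gives the effect on neighbors.
3. D(positive, test) − D(positive, control) gives the effect in expressers, including whatever their neighbors do to them.

Dividing your green-to-nongreen ratio by the control's ratio will not rescue it, because the affected neighbors are still in the denominator.

Apply the same subtractions to junctional E-cadherin, matching interior with interior and edge with edge under identical microscope settings.

Evidence for such neighbor effects in spheroids is largely qualitative, and nongreen cells may be former expressers. You can check by adding labeled, never-transfected cells to both kinds of spheroid and scoring them.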